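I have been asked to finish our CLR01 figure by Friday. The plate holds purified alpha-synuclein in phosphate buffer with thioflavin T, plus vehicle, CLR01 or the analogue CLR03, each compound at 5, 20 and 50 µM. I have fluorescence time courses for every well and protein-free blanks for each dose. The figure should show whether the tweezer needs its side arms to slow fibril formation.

A signal that comes from living cells falls when those cells are harmed, whatever happens to the intended target. That is why 20 and 50 µM CLR03 give me a moment's pause. On serum-free fibroblasts, this control can lower viability above roughly 17 µM within a day, at doses where CLR01 is tolerated. In such an assay I would have to find its ceiling and confine the paired comparisons to doses below it.

These wells, however, contain purified protein, buffer and dye. Nothing in them can lose viability, so a limit drawn from fibroblasts has no bearing on my figure. Equal concentrations are the right comparison across the whole series.

I will subtract the corresponding blank from each trace, extract the lag time and plateau, and compare CLR01 with CLR03 at 5, 20 and 50 µM, showing vehicle as the baseline. If CLR01 delays the rise while CLR03 tracks vehicle, that supports a role for the side arms. All three pairs go in the figure.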